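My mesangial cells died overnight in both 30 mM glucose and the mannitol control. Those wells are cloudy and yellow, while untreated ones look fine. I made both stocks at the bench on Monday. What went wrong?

This is almost certainly bacterial contamination from Monday's stocks. Cloudy, yellow medium overnight means rapid microbial growth, and healthy untreated wells largely clear your cells and base medium. These sugar concentrations wouldn't do that.

There are two likely routes:

1. The stocks were never sterile, or picked up bacteria from shared water or tubes. Bench-made solutions need to be filtered through 0.22 µm in the hood.
2. If you did filter them, suspect something used only for the treated wells, such as a tip box, mixing tubes or a separate medium aliquot, and replace it.

To confirm, look at a cloudy well at 400x for tiny rods or cocci. To find the source, incubate antibiotic-free medium with each stock, alongside medium alone, for one to two days at 37°C and see which clouds.

Bleach the affected plate, discard the stocks once tested, and clean the incubator shelf. Restart from an unexposed flask or a frozen vial, since the neighboring wells may be contaminated too.

Make fresh 1 M glucose and 0.5 M mannitol in culture-grade water, filter into sterile tubes, and keep single-use aliquots. Mannitol can crystallize in the cold, so warm it until clear. Alternatively, dissolve the powders directly in medium and filter that, which also avoids diluting it. Either way, incubate a cell-free sample for 48 hours before treating more cells.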